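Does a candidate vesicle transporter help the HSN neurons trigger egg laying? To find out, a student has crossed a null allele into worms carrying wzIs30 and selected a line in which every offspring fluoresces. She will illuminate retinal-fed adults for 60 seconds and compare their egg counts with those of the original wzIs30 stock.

Suppose intact animals average S eggs, damaged animals average D, and a fraction f have damaged HSNs. Then:

Mean = (1 − f)S + fD.

Homozygous wzIs30 makes f positive, by an unmeasured amount. If D is below S and the mutation raises f, the mean falls even with signaling unchanged. Sharing the transgene therefore guarantees no cancellation.

To isolate S, bring f toward zero by using heterozygotes. For mutant and control separately, mate wzIs30 homozygous males to otherwise identical nontransgenic hermaphrodites and assay fluorescent daughters. Verify normal HSN morphology in both genotypes before interpreting their difference.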